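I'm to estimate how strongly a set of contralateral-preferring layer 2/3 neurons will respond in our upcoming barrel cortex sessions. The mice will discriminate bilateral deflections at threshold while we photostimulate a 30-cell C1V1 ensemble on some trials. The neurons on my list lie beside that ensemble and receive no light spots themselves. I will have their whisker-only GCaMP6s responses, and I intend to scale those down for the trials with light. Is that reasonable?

The tuning makes me pause, because there is a case where scaling down contralateral-preferring cells is a mistake. When they are themselves photostimulated, their mean response matches light-only plus whisker-only, even as untuned and ipsilateral-preferring targets fall below their own sums. But that applies to direct targets, and none of my cells gets a spot. They are neighbours, and whisker-responsive neighbours are suppressed on average during photostimulation, including those that prefer the contralateral side. Whatever circuit produces that loss, a reduction belongs in my estimate.

I'll take the group's mean response to bilateral deflection alone and multiply it by about 0.8. If that mean were 0.20 ΔF/F, I would predict about 0.16. I should expect a larger loss where many activated targets are close by, and a smaller fractional loss in the most responsive cells. Interleaved trials with and without light will let me refine the factor for this set.

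I'm going ahead with the reduction, starting at one fifth.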